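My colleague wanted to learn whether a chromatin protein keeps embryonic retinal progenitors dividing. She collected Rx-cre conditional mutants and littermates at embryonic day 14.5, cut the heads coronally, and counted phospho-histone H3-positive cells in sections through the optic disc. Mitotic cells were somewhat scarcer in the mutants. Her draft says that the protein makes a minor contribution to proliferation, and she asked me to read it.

The counting is careful, but the word "minor" is premature. Her sections mainly sample dorsal and ventral retina, where Rx-cre may leave many progenitors unrecombined, and miss the nasal side, where deletion can be complete. Intact progenitors go on dividing. A cell-autonomous defect would appear at roughly its true size multiplied by the share of cells deleted.

I recommended starting with her spare slides. If mitotic progenitors in controls stain for the chromatin protein, she should co-stain the mutants. Dividing cells that retain it are escapers, while dividing cells without it would support some dispensability.

For the next litter, she should record eye side and orientation, then map the protein in wholemounts before selecting any fields. Evidence for the nasal bias is slim, so this check is necessary at her stage and in her colony. If it holds, she should section horizontally to cross the disc nasotemporally. Her conclusion should rest on nasal mitotic density against equally eccentric nasal control fields, with temporal density shown alongside as a separate result.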